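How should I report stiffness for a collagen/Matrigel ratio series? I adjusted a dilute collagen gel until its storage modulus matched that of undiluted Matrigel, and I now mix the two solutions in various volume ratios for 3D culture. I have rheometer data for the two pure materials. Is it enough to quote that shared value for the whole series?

No, each ratio needs its own value. The likely shape is a plateau to about 25% Matrigel, a dip below both pure gels at 50–75%, and a recovery at pure Matrigel.

It is tempting to think that Matrigel fills collagen's pores and strengthens it. However, an equal mixture halves both concentrations, and half-strength collagen is around four to eight times softer. Fibrils also become fewer and shorter, and the diluted Matrigel contributes too little to cover the loss.

List the final concentrations for each ratio. Using one Matrigel lot, gel at least three samples per ratio on the rheometer at 37 °C for 30 minutes, and report G′ at 1 Hz and 1% strain. Evidence for the pattern is slim, and your materials may shift it. To explore whether Matrigel disrupts fibrils beyond simply diluting them, image the blends by confocal reflection beside collagen thinned equally with buffer.

Wherever a blend is softer, you cannot attribute cell behaviour to composition alone. A stronger stock lets you hold final collagen constant, but measure those gels too, as they may stiffen.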